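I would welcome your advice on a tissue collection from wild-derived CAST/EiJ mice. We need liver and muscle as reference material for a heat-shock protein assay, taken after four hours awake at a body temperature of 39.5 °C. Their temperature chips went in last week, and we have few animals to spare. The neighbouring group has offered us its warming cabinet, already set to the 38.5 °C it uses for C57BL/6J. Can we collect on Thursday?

Use Thursday to establish your own setting, because the borrowed one could overheat your colony. Some mice, such as C58/J, reach your target in a cabinet roughly 5 °C cooler, and resting temperature gives no warning. Treat CAST/EiJ as unknown.

Put two or three in at about 33.5 °C and scan them every five minutes. Move upward by 0.5–1 °C only when they have settled too low, and downward if one nears 40 °C. Distress or 40.5 °C means immediate removal and cooling. Collect tissue once a setting sustains 39–40 °C in all of them.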